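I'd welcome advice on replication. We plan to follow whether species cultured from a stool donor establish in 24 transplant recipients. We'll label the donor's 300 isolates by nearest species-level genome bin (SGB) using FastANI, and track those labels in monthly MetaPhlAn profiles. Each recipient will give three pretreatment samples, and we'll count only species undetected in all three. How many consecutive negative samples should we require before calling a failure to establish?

Mistaking a recipient's resident species for a new arrival is the familiar objection, and your repeated baselines deal reasonably with that. What affects the count more is that your watch list and your detector get their names in different ways. Repetition protects against chance misses. If the detector knows a target by another name, though, every repeat gives the same false negative, and you just grow more confident in it.

You'd be watching for labels based on genome-wide identity in a table built from marker genes. A species could colonise all 24 recipients and be scored as failing each month, or be assigned the time course of a different bin. No number of stools would correct that.

MetaPhlAn does sometimes report every isolate of a bin under an SGB other than the nearest one, even when the databases match. Before fixing the sampling rule, turn each of your 300 genomes into simulated reads, at tenfold coverage and the read length you'll use for recipients. Profile them individually with the study's exact version, database and settings. Adopt the profiler's label for bins that consistently disagree, resolve split bins isolate by isolate, and use its calls to recover genomes that fall short of the FastANI cutoff. Any isolate that can't be detected from its own reads must be scored as unknown.

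You can then judge how many negatives to require from how often resident species flicker out across the baseline samples. Apply that rule only to labels the profiler has returned from your isolates' own reads.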